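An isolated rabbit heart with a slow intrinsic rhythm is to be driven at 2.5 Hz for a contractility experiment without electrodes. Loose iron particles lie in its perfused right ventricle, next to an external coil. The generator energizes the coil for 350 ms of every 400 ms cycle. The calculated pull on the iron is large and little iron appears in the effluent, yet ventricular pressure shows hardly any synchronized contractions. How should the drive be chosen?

Begin by making most of the cycle field-free: use 40 ms on and 360 ms at zero. This follows from how a paced contraction probably arises.

Excitation appears to depend on how quickly the wall deforms. A particle pulled by net force F through a free distance d arrives with kinetic energy of roughly F × d. If it is already pressed against tissue, d is zero, and there is no impact however large F becomes. A static force calculation therefore cannot predict capture.

Restoring d requires both release and time to loosen. A holding current denies the first, and a 50 ms gap probably denies the second. Thus, for rate f in hertz, choose a square pulse of 30–60 ms and set off-time in milliseconds = 1000/f − pulse width. Collect under steady current beforehand, start pulsing at twice that current, and verify zero current between pulses, using a low-coercivity core.

The same release lets perfusate carry iron away, so accept more in the effluent. This model is unproven, so test it by changing the timing on the same particle load and counting synchronized pressure beats.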